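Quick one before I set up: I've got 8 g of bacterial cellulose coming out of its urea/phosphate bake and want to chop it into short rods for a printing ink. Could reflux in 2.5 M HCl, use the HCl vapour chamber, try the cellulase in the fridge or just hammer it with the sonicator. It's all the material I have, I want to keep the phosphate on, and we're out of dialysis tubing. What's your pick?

I'd use the HCl vapour chamber, then sonicate briefly. It should keep most of the phosphate on and leaves little acid to remove. First check that the bake has reached nearly constant mass (roughly two to three days at 105 °C), then wash as a precaution. Urea residues can blacken even dry, white material irreversibly in HCl gas.

Take 0.5 g through before committing the rest:

- Wash with warm deionised water until the conductivity is low and steady, then freeze-dry or air-dry and shred.
- Spread thinly over 37% HCl at room temperature in the hood, starting with 24 hours.
- Vent, suspend in water and centrifuge at about 10,000 g for 15 minutes, repeating in place of dialysis. Keep cloudy supernatants, which contain your rods. If they stop pelleting, add a little NaCl, then desalt with 70% ethanol and return to water.
- Adjust to pH 7 to 8 with dilute NaOH and sonicate at about 1 wt% for 10 minutes, pulsed, on ice.

If long fibrils remain, extend the exposure to 48 to 72 hours. Reflux is the fallback, but risks more phosphate and material. Cellulase works poorly on charged cellulose, and sonication alone mostly gives long fibrils.

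Keep the finished rods wet, and concentrate to about 3 to 5 wt% for a first print.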